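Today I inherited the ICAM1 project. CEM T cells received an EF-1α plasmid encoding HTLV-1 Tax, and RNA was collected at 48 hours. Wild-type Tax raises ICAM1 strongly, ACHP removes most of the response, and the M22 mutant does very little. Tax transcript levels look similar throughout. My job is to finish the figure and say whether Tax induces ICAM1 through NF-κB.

What I'm missing is how much Tax protein each culture contained. In T cells its stability depends on NF-κB, so ACHP can deplete it, and M22 can be scarce because it fails to activate that pathway. Neither EF-1α nor level transcripts protects me. Adding dominant-negative IκBα would repeat the same bias. Since other groups report mixed results, I need to see whether this happens in our CEM cells.

I'll repeat the experiment, splitting each harvest between RNA and a Tax western in the linear range. Equal bands would remove this worry. Otherwise, I need a wild-type plasmid dilution series without drug, topped up with empty vector, to plot ICAM1 induction against Tax protein.

For each test sample, retained induction is (observed fold change − 1)/(fold change expected at its Tax level − 1). Near one, missing Tax could explain everything. Far below one, NF-κB probably contributes something further. If M22 is so scarce that equally little wild-type Tax barely induces ICAM1, that lane tells me nothing.

For now, my legend will say that reduced induction may reflect weaker signaling, less Tax, or both.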